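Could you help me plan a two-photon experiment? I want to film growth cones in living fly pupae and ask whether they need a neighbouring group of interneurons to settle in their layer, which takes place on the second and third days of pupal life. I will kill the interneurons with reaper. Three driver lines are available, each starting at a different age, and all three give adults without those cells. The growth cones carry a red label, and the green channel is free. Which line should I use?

Use the green channel to rank the lines during the days you will film. Drivers that look alike in adults can differ greatly in pupae. In T4 neurons expressing hid, roughly a quarter to half of the dendritic signal remains two days after driver onset. Those rough figures are not established for reaper or your interneurons, so run this check.

1. Coexpress membrane GFP with reaper in each line, and prepare controls lacking reaper.
2. Fix some pupae at the start, middle and end of your filming period, add adults, and counterstain the neuropil.
3. Divide mean GFP by mean counterstain at a matched location and depth, then divide by the same-stage control value.
4. Confirm loss with a driver-independent reporter, because unreached cells will not be green.
5. Check that layers and input targeting survive, since early killing can damage the tissue.

Film with the line that leaves the least while preserving the tissue. Normal settling supports independence only while the interneurons were largely absent. If every line leaves plenty throughout, draw no conclusion from normal movies.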